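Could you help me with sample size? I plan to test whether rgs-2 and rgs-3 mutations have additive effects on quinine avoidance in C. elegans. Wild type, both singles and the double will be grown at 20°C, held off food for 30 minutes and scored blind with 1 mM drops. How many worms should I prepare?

The count depends on your decision to sample every group at just one moment. A response that is still developing then reads as absent, however many replicates you add. Three-day carboplatin assays can likewise miss resistance in cancer cells despite tight error bars, probably because the sensitive cells haven't finished dying.

Your double mutant is the slow case, and would falsely suggest that the mutations cancel. The singles switch from defective to hypersensitive by 30 minutes off food, but the double takes 45 to 60.

Budget for all four genotypes at 10, 30, 45 and 60 minutes, with buffer, 1 mM and 10 mM quinine. Forty separate animals per condition makes 1,920, spread over three days, and resolves differences of only about 20 percentage points. Subtract wild type at each time, and judge additivity from the full curves.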